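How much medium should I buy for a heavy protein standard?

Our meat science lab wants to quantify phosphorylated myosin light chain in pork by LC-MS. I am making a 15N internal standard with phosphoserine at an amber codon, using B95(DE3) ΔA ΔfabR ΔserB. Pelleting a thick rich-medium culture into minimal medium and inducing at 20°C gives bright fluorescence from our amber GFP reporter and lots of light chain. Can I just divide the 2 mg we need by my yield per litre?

That division assumes everything you purify carries phosphate, and with your protocol as little as a tenth might. B95 lacks release factor 1. When phosphoserine delivery falls short, near-cognate tRNAs read the codon instead, giving full-length light chain and perfectly fluorescent GFP. A standard made that way and dosed by total protein would inflate your pork results.

The fix that matters most is to drop the pelleting step, grow from low density in complete labelled medium, and keep expression warm.

Pick roughly ten fresh cotransformants into 25 mL of buffered non-inducing medium rich in glucose. Keep selection modest, for example ampicillin at 50 µg/mL and chloramphenicol at 14 µg/mL. After a night at 37°C, the OD600 should be 3–8. Add 1 mL to each 100 mL of Celtone complete in a 500 mL baffled flask. Buy enough to use it as the whole medium, which also meets the strain's serine requirement. Shake at 200 rpm and 37°C, then induce with 1 mM IPTG around OD600 0.6–0.8. Stay at 37°C unless insolubility pushes you towards 25°C.

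Rehearse with the unlabelled version, because this advice has little testing across sites. Try 25, 30 and 37°C, sampling after a few hours and the next morning. Run the purified products on Phos-tag next to unphosphorylated light chain, and take f = shifted signal/(shifted + unshifted signal). Favour the best f, with yield secondary. Your order is then:

Litres = 2 mg/(purified mg per litre × f × recovery from any extra separation).

Check the heavy batch again by Phos-tag and MS, and correct its concentration for f. Serine at the site, 80 Da down, points to phosphate loss, while something like glutamine points to misreading. Even good batches contain around 10–20% unmodified protein, which ion exchange may remove. If only cold expression works, consider an RF1-containing ΔserB strain and purify away the truncations.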